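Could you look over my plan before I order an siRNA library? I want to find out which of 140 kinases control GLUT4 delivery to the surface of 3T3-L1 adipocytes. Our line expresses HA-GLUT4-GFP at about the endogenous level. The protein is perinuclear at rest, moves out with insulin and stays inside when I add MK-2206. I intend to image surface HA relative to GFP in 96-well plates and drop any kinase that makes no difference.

A reporter can pass those checks and still miss most knockdown effects, so you could discard real regulators. Screen endogenous GLUT4 in parental cells if possible. Otherwise, run this pilot.

1. Transfect parental and reporter adipocytes together with siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Confirm comparable depletion.
2. Give 0, 1 or 100 nM insulin for 20 minutes in bicarbonate-buffered medium.
3. Stain parental cells with the surface GLUT4 antibody LM048, live, cold and without glucose, then fix. Stain HA in reporter cells and surface transferrin receptor (TfR) in both.
4. Divide each signal by its non-targeting control. For each cargo and dose, fit reporter-line response = intercept + slope × parental response.

Proceed if the GLUT4 slope approaches one and scatter matches replicate noise. A flat GLUT4 slope with a TfR slope near one implicates the reporter. If both are flat, check transfection and noise.

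The evidence for this blunting comes from one construct in one model, so let the pilot judge yours. Retest important negatives in parental cells.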